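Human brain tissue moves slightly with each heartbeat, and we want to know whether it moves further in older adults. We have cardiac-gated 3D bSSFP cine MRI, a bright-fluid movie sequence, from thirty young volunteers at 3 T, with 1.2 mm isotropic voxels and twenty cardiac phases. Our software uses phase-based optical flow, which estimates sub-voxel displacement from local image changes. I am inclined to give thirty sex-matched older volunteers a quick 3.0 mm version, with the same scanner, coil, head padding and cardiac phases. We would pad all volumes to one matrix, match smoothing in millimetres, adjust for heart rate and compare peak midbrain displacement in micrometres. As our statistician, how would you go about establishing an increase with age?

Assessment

Every young volunteer would be scanned at 1.2 mm and every older one at 3.0 mm, so any effect of resolution would enter my model as an effect of age. Whether that matters depends on how the images become displacements. The midbrain moves on the order of 100 to 200 micrometres, about an eighth of a fine voxel and a twentieth of a coarse one. The software infers this from small intensity changes, mostly near edges.

Those edges border cerebrospinal fluid, which is bright and itself pulses with every beat. Its bSSFP signal varies with flow, so a voxel can change brightness without any tissue moving. A 3.0 mm voxel holds nearly sixteen times the volume of a 1.2 mm one and mixes far more of this fluctuating fluid with midbrain. The algorithm could read that as extra motion, or underestimate motion because edges are blurred. Wider fluid spaces in older brains make the net bias harder still to predict. Padding adds no information, and matching smoothness afterwards cannot guarantee equivalent fluid signals or undo mixing that preceded motion estimation.

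Heart rate concerns me less, because both groups have twenty gated phases and I can adjust for it. Taking a peak does favour noisy measurements, and longer scans invite head movement, but with a common protocol, the same padding and regional averaging, I would expect those effects to be modest. Resolution is different, since no regression can separate two variables that coincide perfectly. Even downsampling the young scans would only approximate a real coarse acquisition.

I would therefore scan the older volunteers with the identical 1.2 mm protocol, then compare peak displacement adjusted for heart rate and sex, reporting a confidence interval. As a precaution, I would measure within a midbrain mask drawn well inside the fluid boundary. I am confident that the quick version would leave an apparent increase uninterpretable, so the extra scanner time is worth spending.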